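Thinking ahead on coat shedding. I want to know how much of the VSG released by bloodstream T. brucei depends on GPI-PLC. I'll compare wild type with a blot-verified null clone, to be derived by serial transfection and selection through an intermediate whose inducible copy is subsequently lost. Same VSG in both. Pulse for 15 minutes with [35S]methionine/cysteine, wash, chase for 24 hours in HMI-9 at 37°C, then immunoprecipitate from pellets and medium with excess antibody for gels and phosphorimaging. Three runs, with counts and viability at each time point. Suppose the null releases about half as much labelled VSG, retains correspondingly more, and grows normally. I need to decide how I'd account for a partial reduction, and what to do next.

Reduced label in the medium, matched by increased label in the pellet, indicates slower release, since poorer labelling or recovery would not produce that balance.

One concern is that serial transfection and cloning could have fixed an unrelated change. To explain the result, that change would have to halve VSG release while leaving growth and VSG identity intact. This is possible, but much less likely than an effect of deleting an enzyme that cleaves the VSG anchor. Re-expression is a reasonable confirmation.

Lysis also deserves thought, because damaged wild-type cells rapidly release their coats through GPI-PLC. If roughly a third of the label is shed in 24 hours, explaining the difference would require lysis of roughly a sixth of the labelled population. Good viability and normal growth argue against losses that large, provided the cultures stay below peak density, although slight continuous death could contribute. Damage during washing would appear as an early jump in release.

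The likeliest reading is that about half of normal release depends on GPI-PLC under these conditions, with the remainder leaving by an independent route, such as proteolysis or shedding of intact, anchored VSG in membrane vesicles. The next step is to characterise what the null releases. Proteolysis predicts a smaller product and, for a metalloprotease, inhibitor sensitivity in a short, non-toxic chase. Membrane shedding predicts full-length VSG that pellets on ultracentrifugation or partitions into detergent. The cross-reacting determinant exposed by GPI-PLC cleavage should be present on VSG released by wild type, absent with the null and restored by add-back.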